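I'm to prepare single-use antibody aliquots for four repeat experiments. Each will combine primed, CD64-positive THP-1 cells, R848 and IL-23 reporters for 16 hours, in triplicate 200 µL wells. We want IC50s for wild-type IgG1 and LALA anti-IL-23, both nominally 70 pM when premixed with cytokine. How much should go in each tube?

The amount depends on the top dose, and my only guide comes from binding completed before exposure. Here the target will keep arriving from adjacent cells. Stopping a steady local supply probably takes more blocker than mopping up a fixed pool. If I budget around 70 pM while THP-1 cells keep secreting, I could miss the LALA plateau in all four runs.

I should expect LALA's IC50 to rise roughly tenfold. Wild type should merely hold its baseline, with CD64 anchoring apparently compensating. So both get twelve threefold dilutions from 100 nM, or 15 µg/mL. Three top wells take 9 µg, and the whole series about 13.5 µg. I'll put 20 µg in each tube, and confirm both plateaus in the first run before starting the others.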